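A defect that shows only under load escapes an undemanding test. Yeast storing fat solely as steryl esters make so few droplets at 30°C that losing seipin, a droplet assembly protein, looks mild. At 37°C the defect is obvious, probably partly because there is more fat to package.

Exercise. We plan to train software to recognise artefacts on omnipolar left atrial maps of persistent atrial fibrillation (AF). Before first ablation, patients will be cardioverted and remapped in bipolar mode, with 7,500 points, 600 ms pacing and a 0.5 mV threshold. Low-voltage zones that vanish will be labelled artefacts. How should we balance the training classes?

Solution. The labels come from a gentler condition than the original measurement, so load-dependent faults will drop out. Slow pacing corresponds to the cool culture, and tissue that loses voltage at fibrillatory rates to the mutant. The software would learn to discard reproducible abnormalities.

Balancing must wait, because a slow reference cannot establish artefact. Expect about nine in ten vanished zones to return at 250 ms. Map at 600 and then 250 ms, keeping catheter and pacing site unchanged and requiring 1:1 capture. Label AF zones fixed if low at 600 ms, functional if low only at 250 ms, and unconfirmed if normal at both. Then balance those three classes, anticipating few unconfirmed examples.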